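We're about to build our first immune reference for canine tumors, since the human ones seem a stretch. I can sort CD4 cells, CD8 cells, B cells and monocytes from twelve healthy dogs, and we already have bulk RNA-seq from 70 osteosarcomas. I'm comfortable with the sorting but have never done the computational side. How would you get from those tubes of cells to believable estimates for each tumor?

I'd sequence the sorted cells, build a signature in CIBERSORTx, and test it on known mixtures and then stained tumors. The main catch is that your four populations omit most of an osteosarcoma. Osteoclasts and macrophages will read as monocytes, so add tumor, osteoclast, macrophage and stromal profiles from published canine osteosarcoma single-cell data, checking for platform effects.

Keep each dog separate, aim for over 95% purity, and gate T cells on CD3 or CD5, since canine neutrophils express CD4. Around 100,000 cells and 20 to 30 million reads per sample is a reasonable target. Match the tumors' library chemistry where possible, and spread cell types across batches. Save spare RNA for mixing experiments.

Quantify everything with Salmon against one canine annotation, and check that the sorted samples cluster by cell type. Find markers from counts in DESeq2, including dog in the model. Keep roughly 50 to 150 per population that are at least fourfold enriched and barely expressed in canine osteosarcoma cell lines. Their average unlogged TPM values form your signature, which you fit to the tumors' TPM.

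To test it, leave out one dog at a time, reselect markers, and computationally mix that dog's profiles into tumor cell line data at 0 to 20%. This gives a best-case detection limit and shows whether CD4 and CD8 get confused. A few physical RNA mixtures will also test library preparation.

Then run all 70 and compare against CD3, CD20 and Iba1 staining in 15 to 20 tumors spanning the range. Trust populations whose rankings agree, and merge CD4 and CD8 unless you can validate the split. Treat the outputs as comparative scores, since RNA content differs between cells.

If the added profiles fit poorly, use EPIC with your four populations, as it allows an uncharacterized remainder, and label the monocyte estimate myeloid. If blood profiles themselves prove a poor match, build the reference entirely from the single-cell data and use your sorts to check it.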